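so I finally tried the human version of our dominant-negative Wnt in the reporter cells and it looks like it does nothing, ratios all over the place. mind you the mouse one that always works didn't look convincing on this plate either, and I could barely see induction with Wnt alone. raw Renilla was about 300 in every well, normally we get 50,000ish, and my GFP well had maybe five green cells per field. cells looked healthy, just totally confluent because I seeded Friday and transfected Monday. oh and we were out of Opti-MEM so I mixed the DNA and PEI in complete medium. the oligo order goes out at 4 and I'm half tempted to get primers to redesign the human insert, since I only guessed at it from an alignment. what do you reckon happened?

Your transfection failed, so hold the primers: the human construct hasn't been tested yet. Renilla is down over 100-fold, GFP is scarce, and both positive controls failed. Forming PEI complexes in serum is the likeliest culprit, with confluence adding to it.

1. Seed the day before, aiming for 60 to 80% confluence.
2. Mix DNA and PEI in plain serum-free DMEM at your usual ratio (typically 1:3 by mass). Wait 15 minutes, then add to cells in complete medium.
3. Repeat with reporter alone, Wnt alone, and Wnt plus each dominant negative, keeping total DNA equal.
4. Check GFP at 24 hours. If it's still sparse, try fresh PEI.

If Renilla and induction recover and only the mouse version inhibits, check human protein expression and compare a few nearby truncation points, since the best endpoint doesn't always carry over between species.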